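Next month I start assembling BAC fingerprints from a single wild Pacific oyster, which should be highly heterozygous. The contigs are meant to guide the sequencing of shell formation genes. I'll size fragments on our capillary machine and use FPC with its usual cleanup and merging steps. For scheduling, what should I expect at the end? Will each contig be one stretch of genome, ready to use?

A fingerprint is a list of fragment sizes from a digested clone, and FPC joins clones that share enough bands. The DQer merely retries contigs with many questionable (Q) clones at stricter cutoffs, so strong band sharing can preserve a wrong join.

In heterozygous grapevine, joins between chromosomes can appear before end-merging. Most such contigs retain around a fifth or more Q clones and stay together at 1e-60. For oyster, that is a risk to test, and I shouldn't forecast the same numbers or count on a merge review or rebuild to clear my contigs.

I'll allow time to place clones with mapped markers or paired end sequences. At least two clones on one chromosome and two on another will count as a chimera. Findings vary by lab, so I'll see whether my contigs with at least 20% Q clones are chimeric more often than low-Q ones with similar sizes and anchor counts. Given a clear excess, I'll try inspecting them first. Without one, I'll screen widely. In both cases, I'll cut only where the anchors require it.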